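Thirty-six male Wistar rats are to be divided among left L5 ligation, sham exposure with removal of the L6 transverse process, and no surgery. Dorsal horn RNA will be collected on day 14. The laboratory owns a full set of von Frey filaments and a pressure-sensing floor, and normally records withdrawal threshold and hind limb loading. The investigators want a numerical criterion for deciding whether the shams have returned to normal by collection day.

Each force F evokes a graded reaction: nothing (0), slight contraction (1), withdrawal (2), moving away (3), or licking or biting (4). Averaging five applications per filament, from about 0.008 to 100 g, gives a curve S(F).

Threshold is the single point where S = 1.2. Surgery can raise the upper curve without moving that point or altering stance, so the routine measures can miss hyperalgesia in a sham's left paw.

We therefore need an area. To exclude previously innocuous forces, start at the paw's preoperative threshold T, keeping the limits and force scale fixed:

A = ∫ max(S(F) − 1.2, 0) dF, from T to 100 g.

Paws differ initially, so take D = A(day 14) − A(preoperative). The hyperalgesia score is max(D, 0).

Flooring turns random variation into a positive mean, so the reference must be unoperated rats tested on the same days. Compare both scores and signed D. Recovery requires the sham-minus-unoperated confidence interval to exclude a meaningful excess, judged from unoperated retest variability. Evidence for lingering hyperalgesia is mixed across laboratories, so verify it locally.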